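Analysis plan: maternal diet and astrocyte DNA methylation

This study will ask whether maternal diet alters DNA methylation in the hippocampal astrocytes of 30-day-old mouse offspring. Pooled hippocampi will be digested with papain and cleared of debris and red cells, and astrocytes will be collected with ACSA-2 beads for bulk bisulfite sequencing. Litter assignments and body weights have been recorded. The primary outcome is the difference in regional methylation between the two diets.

Because methylation differs between cell types, sample composition will be established before diet effects are tested. ACSA-2 selection alone can deliver around 60% astrocytes, with O4-positive oligodendroglia forming most of the remainder. Prior O4 depletion may give about 85%. These provisional values may not hold in hippocampus, so we will first divide one suspension and compare purity, yield and viability with and without depletion.

Unless O4-positive cells are already scarce, all samples will be depleted. Cold, Fc-blocked cells will receive anti-O4 beads at the supplier's dose for 15 minutes, be washed, and pass through an MS column on the magnet. The unretained fraction and three 500 µL rinses will be pooled. ACSA-2 labelling will begin only afterwards, so that astrocytes escape the depletion column, and will be followed by two rounds of capture.

An aliquot of each eluate will be stained for ACSA-2, O4 and viability. O4 positivity well above 5–10% of live singlets will prompt bead titration or repeated depletion. We will report residual contamination by diet and flag differences at myelin or microglial loci as possibly compositional.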